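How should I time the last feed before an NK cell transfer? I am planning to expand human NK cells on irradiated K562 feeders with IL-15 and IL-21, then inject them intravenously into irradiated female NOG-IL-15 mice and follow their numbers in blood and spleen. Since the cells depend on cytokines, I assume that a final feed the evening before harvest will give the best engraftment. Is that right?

Skip that feed. Cells injected straight out of stimulation make these mice lose weight for a short time, around one to two days later, and with some donors the drop is severe. Instead, wash the cells and give them 2–4 final days with no cytokines at all, IL-15 included. That prevents the loss, and they engraft as well or better.

Results do differ between labs, so try it on half of one culture, keep the other half in cytokines, and compare mouse weights and blood engraftment. Unless it fails for you, make washing plus two days' rest your routine.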